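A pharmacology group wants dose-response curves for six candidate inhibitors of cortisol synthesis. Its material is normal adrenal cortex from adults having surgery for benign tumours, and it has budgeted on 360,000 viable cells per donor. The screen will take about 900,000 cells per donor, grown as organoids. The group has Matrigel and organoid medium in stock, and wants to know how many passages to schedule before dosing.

The schedule follows from how the cells arise. Final yield equals starting cells multiplied by each passage's expansion, E, where E is cells recovered divided by cells seeded.

In Matrigel domes, a high E relies on stem cells that each build an organoid. Adult adrenocortical cells divide only modestly and form organoids by gathering together, which gel probably obstructs. Embedded, they tend to grow adherently, and most are lost at passaging. Extra passages cannot rescue an E below one.

Therefore leave out the Matrigel. Seed 30,000 cells per low-adhesion 24-well plate well, floating in organoid medium containing WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10. Retain the aggregates when feeding every three days.

Even in suspension, growth drops after about passage three, so the budget is:

Starting cells = cells required ÷ (E1 × E2 × E3).

Here, twelve wells must expand 2.5-fold overall. Measure E for each donor, since experience with these cultures is limited. If the product looks too small, start more wells from more tissue or test fewer compounds. Schedule dosing by passage three, after confirming that ACTH raises cortisol.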